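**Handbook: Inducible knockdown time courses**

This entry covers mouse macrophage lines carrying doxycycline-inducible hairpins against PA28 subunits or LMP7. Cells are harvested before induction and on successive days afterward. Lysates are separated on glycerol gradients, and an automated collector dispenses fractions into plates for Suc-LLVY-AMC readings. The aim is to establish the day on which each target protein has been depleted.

1. **Blot every harvest for both PA28 and LMP7, and date depletion from the bands.** Waiting for cleavage to fall can miss a successful knockdown. PA28 loss may barely alter the gradient peak, and standard β5 takes the place of LMP7.
2. **Match the antibody to the hairpin.** Lysate PA28β is a reasonable marker, but it can miss selective PA28α loss.
3. **Run wild-type cells and both knockouts beforehand.** Labs disagree on whether LMP7 loss lowers, preserves or raises cleavage, and nobody knows why. The PA28 evidence is also thin, so check both responses here.
4. **Load equal protein and divide each summed peak by its uninduced control.** This makes harvests comparable. Base any cutoff on the separation and scatter of your controls.
5. **Treat knockout values as a guide.** Acute or partial depletion may behave differently, and lines with few immunoproteasomes need separate calibration.
6. **Add a core α-subunit blot when activity clearly drops.** Fewer cores or inhibition could be responsible, even if PA28 has declined too.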